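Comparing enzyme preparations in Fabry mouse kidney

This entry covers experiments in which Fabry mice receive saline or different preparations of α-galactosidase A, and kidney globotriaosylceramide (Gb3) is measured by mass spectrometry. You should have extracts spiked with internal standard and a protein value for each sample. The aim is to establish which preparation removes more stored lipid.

Base the comparison on non-hydroxylated Gb3. Species with extra ceramide hydroxyls make up roughly half the kidney pool and scarcely respond to enzyme, so including them makes unequal preparations look alike.

1. Acquire Gb3 with zero, one and two extra hydroxyls, from about C16 to C26, including unsaturated chains. A class you never acquire cannot be checked later. Ordinary d18:1/16:0, neutral mass 1023.67, belongs to the zero class, and each extra hydroxyl adds 15.9949 Da.
2. Scan protonated ions at high resolution over m/z 750–1600 with 2 ppm tolerance, or use transitions for all three classes. Take care with sodium adducts, because potassium adducts imitate hydroxylation to within 0.021 Da.
3. Fix the species list on pooled saline and treated extracts, assigning classes by structure. Doing this first stops the outcome from influencing your choice of peaks.
4. Quantify against the internal standard and divide by protein to correct for recovery and tissue input. Sum each class for each mouse.
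5. **Compare preparations on the non-hydroxylated sum.** Give the ratio of geometric means and its confidence interval. This step matters most, because it removes the constant background.
6. Report 100 × treated/saline for every class and the total, because hydroxylated Gb3 still counts as storage.
7. Confirm that the hydroxylated classes remain near saline, and flag any fall as a finding. Regroup by chain length and unsaturation to test whether either explains the response better.
8. Include wild-type kidney where possible, since healthy tissue contains Gb3. If both preparations reach that baseline, you need a lower dose to rank them.

Residual Gb3 does not prove poor delivery, since poor hydrolysis could also explain it. The evidence is limited to short treatment of male mice, and sharper ranking is expected from arithmetic but unproven. Use step 7 before extending this to females, humans, longer courses or other therapies.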